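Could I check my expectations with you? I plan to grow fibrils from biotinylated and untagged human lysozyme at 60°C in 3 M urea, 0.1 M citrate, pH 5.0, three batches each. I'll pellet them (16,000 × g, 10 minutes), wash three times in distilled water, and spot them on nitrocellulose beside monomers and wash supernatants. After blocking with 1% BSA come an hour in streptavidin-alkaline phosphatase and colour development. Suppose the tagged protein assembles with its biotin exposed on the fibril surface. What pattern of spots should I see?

The colour comes from alkaline phosphatase held in place by streptavidin, so a spot should develop wherever accessible biotin is stuck to the membrane. Nitrocellulose binds both monomers and fibrils, and the BSA limits background binding.

I do wonder whether three rounds of pelleting and resuspension in water could alter the fibrils. They may well snap or clump, but a dot blot doesn't measure length, and a shorter fibril has the same sides as a long one. To change the pattern, washing would have to dissolve most of the material or repack it so that nearly all the biotin was buried. That is very unlikely for stable amyloid during brief washes, especially once the heat and urea are gone. Nor could handling give untagged fibrils any biotin. At most, I'd expect slightly weaker spots from losing small fragments.

The washes also dilute away leftover soluble protein. If each leaves roughly 5% of the liquid behind, three reduce it several thousandfold, so a dark pellet spot beside a blank final wash points to biotin on the fibrils themselves.

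You should therefore see strong spots for all three batches of biotinylated fibrils and for biotinylated monomer. Untagged fibrils, untagged monomer and their washes should be essentially blank. The first wash from the tagged fibrils may show some colour, fading to little or nothing by the third.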